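A hasty reader might dismiss a kinase that fails to keep defence proteins off parasite vacuoles in cells given plenty of interferon. With weak induction, however, its effect can emerge, possibly because the target proteins no longer overwhelm it.

Plaque counts can similarly undersell a bacterial gene that protects against phages, probably because infections yielding fewer progeny still clear visible spots. Both scores can stay at their ceiling while the underlying process declines.

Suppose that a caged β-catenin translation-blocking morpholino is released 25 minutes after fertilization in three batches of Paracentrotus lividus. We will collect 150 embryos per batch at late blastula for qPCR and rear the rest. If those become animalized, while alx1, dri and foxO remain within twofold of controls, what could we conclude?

This negative would also rest on an easily satisfied score. β-catenin made before release survives the block and, like a diminished phage brood that still forms a plaque, can produce the whole visible outcome. Calling the genes independent would discard a real regulatory link. Here, though, the surplus arises from elapsed time, so there is no inducer to dilute.

About 20 minutes of translation gives roughly normal skeletogenic transcript levels in this species, even with animalization. The supposed result is therefore inconclusive. Release the morpholino before fertilization in sibling eggs, confirming that this silences a target-site reporter and reproduces the plain morpholino phenotype. Expect skeletogenic expression to disappear, showing that these genes require β-catenin, although brief production suffices.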